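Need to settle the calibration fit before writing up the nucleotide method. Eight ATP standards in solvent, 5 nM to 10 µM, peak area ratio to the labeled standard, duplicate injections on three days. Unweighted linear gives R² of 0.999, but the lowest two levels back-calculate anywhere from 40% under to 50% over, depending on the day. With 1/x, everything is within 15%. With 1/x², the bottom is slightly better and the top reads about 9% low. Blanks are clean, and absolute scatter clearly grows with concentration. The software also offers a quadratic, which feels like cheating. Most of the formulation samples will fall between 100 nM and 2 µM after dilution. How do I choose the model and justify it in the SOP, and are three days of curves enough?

I'll use a linear fit with 1/x² weighting, subject to one check of the existing data. Scatter grows with concentration, so the top standards dominate the unweighted fit and small intercept shifts wreck the bottom. That is normal for LC-MS over a 2,000-fold range, and R² hides it.

The check is to plot percent residual against concentration for each day and sum the absolute percent errors for each weighting. I can also plot log SD against log concentration, where a slope near 1 supports 1/x² and one near 0.5 supports 1/x. If they are effectively tied, I'll take 1/x, which already passes everywhere. Between 100 nM and 2 µM, the choice should matter little.

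The 9% shortfall at the top is acceptable. If it recurs daily with a downward trend in the upper residuals, it suggests slight saturation or ATP isotopes contributing to the internal standard channel. Injecting the top standard without internal standard tests the latter. A quadratic is legitimate for real curvature, but still needs weighting, and dropping the 10 µM level is simpler given my samples.

The SOP can say: "Peak area ratios are fitted by linear regression with 1/x² weighting, without forcing the origin. Weighting was selected because variance increased with concentration, using back-calculated errors from three independent runs." I'll keep the comparison in the validation report and fix the model for all runs. Borrowing from ICH M10, standards must be within 15%, or 20% at the lower limit, with at least 75% and six levels passing. Formulation release testing would fall under ICH Q2 and probably need tighter limits.

Three days are enough, provided the standards were prepared independently, since duplicate injections only measure instrument repeatability. What solvent curves cannot show is accuracy in the formulation. Before signing off, I'll spike placebo from a separate stock at 15 nM, 100 nM, 2 µM and near the top, plus the lower limit, with five preparations each across three runs.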